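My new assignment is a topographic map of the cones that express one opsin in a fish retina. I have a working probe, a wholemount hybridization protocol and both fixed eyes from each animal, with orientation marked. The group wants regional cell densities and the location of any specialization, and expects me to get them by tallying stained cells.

There are two questions here: which cones express the gene, and how densely are those cones packed? Hybridization answers the first. It can mislead on the second, probably because cells come away unevenly during treatment, lowering counts and warping contours. So I will stain one retina and check whether the signal consistently marks a cone type recognizable by shape. Provided it does, that type gets counted in the unhybridized partner. Evidence on the size of the loss is thin, but dividing stained density by morphological density in matching areas will give me an estimate.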